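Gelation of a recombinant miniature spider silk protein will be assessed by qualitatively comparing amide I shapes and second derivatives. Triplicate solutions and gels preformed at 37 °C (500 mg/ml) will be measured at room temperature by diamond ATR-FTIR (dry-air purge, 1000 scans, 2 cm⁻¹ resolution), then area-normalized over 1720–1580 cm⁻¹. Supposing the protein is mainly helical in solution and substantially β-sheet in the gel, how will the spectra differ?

Amide I frequency depends on backbone hydrogen bonding and carbonyl coupling, placing helices near 1650–1655 cm⁻¹ and intermolecular β-sheets near 1620–1630 cm⁻¹. ATR penetration increases with wavelength, which favours the sheet band, but only by roughly 2% between these positions. Solutions and gels share this smooth tilt, so it cannot create a new band.

The solutions should therefore peak near 1650 cm⁻¹, while the gels should show a strong peak or shoulder near 1620 cm⁻¹, with correspondingly less helical intensity after normalization. Gel second derivatives should show a pronounced sheet minimum, a weaker helical minimum and possibly a small antiparallel feature near 1695 cm⁻¹. This pattern across triplicates will be read as helix-to-sheet conversion.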